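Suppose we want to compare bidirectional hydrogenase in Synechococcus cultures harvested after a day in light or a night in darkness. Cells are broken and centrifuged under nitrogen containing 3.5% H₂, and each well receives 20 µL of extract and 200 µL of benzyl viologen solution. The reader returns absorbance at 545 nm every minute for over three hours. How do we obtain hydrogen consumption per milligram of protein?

The standard calculation treats the starting slope of raw supernatant as a measure of enzyme content, which wrongly assumes that anoxia keeps all the enzyme active.

Each H₂ reduces two dye molecules. Let k be absorbance per mM of reduced dye, V the volume in mL, m the protein in mg, a the fully active specific rate, f the active fraction, and r the dye reoxidation rate in mM/min. The blank-corrected slope per minute is then

S = k × (2amf/V − r).

Rearranging gives SV/(2km) = af − rV/(2m), in µmol H₂/min/mg.

Since a and f appear only as a product, arithmetic cannot separate them. We must keep f high at the bench. Desalt the supernatant without admitting air, then add fresh reduced glutathione to 2.5 mM. This can approximately double the greatest slope and extend a half-hour reaction to hours. Inhibitor removal and reductive reactivation are likely but unproven explanations, so verify each step's contribution on a divided extract.

Measure m after desalting, and obtain k using titanium(III) citrate in identical wells. Because f changes, evaluate SV/(2km) over minutes 0–30, the fastest 30 minutes, and minutes 120–150. Because r remains, a plateau need not mean inactive enzyme.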